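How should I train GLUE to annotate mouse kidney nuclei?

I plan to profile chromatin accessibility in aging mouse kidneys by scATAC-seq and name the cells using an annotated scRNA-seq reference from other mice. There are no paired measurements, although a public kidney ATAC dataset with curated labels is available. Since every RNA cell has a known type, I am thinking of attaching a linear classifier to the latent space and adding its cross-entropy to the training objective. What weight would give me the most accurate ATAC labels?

Best answer: Start with a weight of zero. That classifier lowers GLUE's accuracy on ATAC cells, with or without paired data. In most deep-learning integration methods it brings no clear gain on shared cell types, although scDML benefits substantially. In about half, it also raises confidence on types found only in the ATAC data, where every label on offer is wrong.

The loss may organize the embedding around RNA distinctions that ATAC cells don't follow, or it may just be badly balanced against the model's own objective. Both are guesses, and you can proceed without settling them.

1. Train GLUE on both datasets without cell type labels. Another good option for unpaired data is bindSC.
2. Fit a k-nearest-neighbor classifier with k = 30 to the embedded RNA cells, and let it label the ATAC cells.
3. Consider whether old kidneys might contain types your reference lacks, since GLUE and bindSC handle these poorly even unsupervised. It may help to run scGCN first and annotate cells with diffuse, low-confidence predictions by hand.

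Nobody can promise that tuning the weight will rescue the classifier, but your public dataset lets you find out.

4. Set aside annotated ATAC cells for scoring, preferably from separate mice, and keep their labels out of training.
5. Train with total loss = GLUE loss + w × RNA cross-entropy, using w = 0 and a few nonzero values, each over several seeds.
6. Label the held-out cells with the same 30-neighbor classifier in every run, so that the readout cannot explain a difference.
7. Calculate balanced accuracy by finding the fraction correctly labeled within each shared type and averaging those fractions.
8. If a nonzero weight beats zero by more than the variation between seeds, check its confidence on ATAC-only types. You can create one by removing a type from the RNA reference and retraining.

Use that weight if it wins without making those cells overconfident. Otherwise, annotate your kidneys with unsupervised GLUE.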